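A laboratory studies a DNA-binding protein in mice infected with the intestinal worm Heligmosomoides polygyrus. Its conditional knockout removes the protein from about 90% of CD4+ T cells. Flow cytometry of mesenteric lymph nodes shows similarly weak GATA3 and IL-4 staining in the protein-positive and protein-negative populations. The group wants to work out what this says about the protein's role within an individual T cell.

Begin with a simplified model. An intact cell differentiates with probability p, which rises with available IL-4. A deleted cell does so with probability kp, where k below 1 represents an intrinsic defect. The observable gap is p(1 − k).

That gap vanishes either when k is 1 or when p approaches zero. Because responding cells supply IL-4, a severe defect in most cells can itself drive p down. Undeleted escapers and deleted cells then both sit near background, even though the gene is essential.

The procedure follows from the need to keep p high.

1. Assess p by comparing escapers with cells from separate, equally infected control mice. If escapers are impaired, their resemblance to deleted cells decides nothing.
2. Add competent cells through a mixed marrow chimera. With mutant share m and deletion efficiency d, the deleted fraction is md, leaving 1 − md intact. Equal mixing lifts this from 10% to 55%.
3. Make the sources distinguishable by putting CD45.2 mutant and CD45.1/CD45.2 control marrow into irradiated CD45.1 hosts. Infect no sooner than eight weeks later.
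4. Select live single CD4+ T cells, discard host events, and split by donor. Identify protein-negative mutant cells, since escapers shrink the gap.
5. Record each donor's GATA3+ IL-4+ frequency. Use the GATA3-high to GATA3-low ratio to assess differentiation, and IL-4 within each gate to assess output.
6. Establish that p has recovered by checking control donor cells against control-only chimeras. The whole inference depends on this, so reduce m if they respond weakly.
7. Test the donor difference, paired within mice.

A deficit beside responding controls implies k is below 1. Two normal responses suggest an environmental cause, while two poor responses leave k unknown.

Experimental support is narrow, and the IL-4 shortage is inferred. Genotyping sorted escapers checks the alternatives that they lost one allele or merely retained old protein.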